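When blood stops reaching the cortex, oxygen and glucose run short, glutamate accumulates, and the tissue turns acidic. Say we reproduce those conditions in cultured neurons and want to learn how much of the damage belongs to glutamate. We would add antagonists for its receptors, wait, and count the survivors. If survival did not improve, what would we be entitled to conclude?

Glutamate has a target that those antagonists do not cover. It binds ASIC1a, a channel opened by protons, and raises its open probability in mild acid. At pH 7.4 glutamate evokes no ASIC current, and below 6.5 it does not enlarge the peak. Around 7.0, however, it increases the current in both transfected cells and cortical neurons. So failed protection does not acquit glutamate.

The drugs bring troubles of their own. People treat DL-AP5 as diluted D-AP5, yet its L-isomer also binds ASIC1a and enlarges currents in transfected cells. In an injury assay, regard that interference as possible. And even with pure D-AP5, adding the full cocktail with NBQX and LY341495 worsens ASIC1a-dependent death in mouse cortical cultures deprived at pH 7.0.

Here is how to build the experiment. First, choose pure D-AP5, starting at 50 µM. Add NBQX and LY341495, each at 10 µM, only as your question requires.

Second, prepare media at pH 7.4 and 7.0, and match each set within 0.02 units after the drugs go in. You are dealing with a proton sensor, so small mismatches count.

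Third, plan one hour of deprivation at each pH, with and without blockers.

Fourth, and this step matters most, repeat those conditions in Asic1a-knockout neurons or with the inhibitor PcTX-1 at 100 ng/ml. Knockout largely prevents the harm the cocktail adds, and PcTX-1 suppresses injury.

Fifth, measure live/dead staining, LDH release and medium glutamate. Expect the cocktail to raise glutamate severalfold. That surplus may drive ASIC1a, or it may spill from cells dying for another reason, such as losing protective metabotropic signalling. The concentration cannot choose between those accounts, but your channel control is informative under both.

So put the ASIC1a control into your very first run, alongside the D-AP5, and read those wells before you explain why the blockers failed.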